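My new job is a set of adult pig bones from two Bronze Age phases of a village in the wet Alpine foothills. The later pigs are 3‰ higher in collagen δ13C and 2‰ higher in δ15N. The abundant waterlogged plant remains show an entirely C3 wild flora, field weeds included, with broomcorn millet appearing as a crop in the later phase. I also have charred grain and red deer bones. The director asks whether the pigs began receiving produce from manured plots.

I should make the standard comparison, reading the carbon shift as millet and assessing the whole nitrogen shift as a possible sign of management.

I would hesitate on a semi-arid steppe. There, wild C4 herbs may run some 1–5‰ above coexisting C3 herbs in δ15N, with 2.3‰ a working average for northern China, so free foraging can lift both values at once. That offset, times the increase in C4 fraction, would have to come off first. Findings on it are inconsistent, and it needs checking against local plants or wild grazers. But every wild plant at this village was C3. The pigs had no wild C4 food, so there is no such contribution to deduct.

The work can go in the ordinary order.

1. I will reject poorly preserved collagen using yield and C:N ratio, and make sure that no pig is counted twice.
2. I will estimate the change between phases in each isotope, with confidence intervals.
3. I will compare early and late deer. If they are stable, a general environmental shift is unlikely. If they move, I will express the pigs relative to the deer of their own phase.
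4. I will estimate millet intake as (pig δ13C − C3 endpoint) / (millet endpoint − C3 endpoint), with both endpoints converted to collagen values.
5. I will measure the grain, allow for charring, and compare its δ15N with wild forage, estimated as deer collagen minus a trophic step of about 3–5‰.
6. I will check whether the grain is enriched enough, at plausible intakes, to account for the pigs' rise.

If it is, I will tell the director that feeding from manured plots is well supported. If it falls short, I will consider animal protein in household scraps, as I would for any pigs.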